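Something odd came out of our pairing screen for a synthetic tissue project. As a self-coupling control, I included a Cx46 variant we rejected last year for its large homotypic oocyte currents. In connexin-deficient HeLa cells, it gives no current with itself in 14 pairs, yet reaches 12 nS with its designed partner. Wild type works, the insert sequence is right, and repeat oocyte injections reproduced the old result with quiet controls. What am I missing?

Both results may be right. An engineered connexin can couple with itself in oocytes yet show no detectable self-coupling in mammalian cells, though why and how often is unclear. If your tissue is mammalian, let mammalian cells decide. You may have rejected a useful variant.

Your variant could also be docking with the oocyte's endogenous Cx38, so the apparently homotypic currents are really heterotypic. Water-injected pairs can stay quiet because Cx38 often couples poorly on its own until offered a good partner.

To check, pair a variant oocyte with a water-injected one, alongside variant pairs, with and without Cx38 antisense oligonucleotide. Inject roughly 10 to 25 ng of antisense two to three days before pairing. Coupling to the water-injected cell, with both signals suppressed by antisense, would settle it.

If you already use antisense and that mixed pair is silent, consider these:

- The oocyte signal could be hemichannel current, which Cx46 readily produces. Record single oocytes and raise external calcium to 2 to 5 mM. True junctional current persists and appears in the unstepped partner.
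- The variant could self-dock only at low temperature or high expression. Titrate the cRNA down tenfold, and grow HeLa cells overnight at 28 to 30°C to see whether coupling emerges.

The 12 nS result shows that the variant can form functional channels in HeLa, although zero in 14 still allows a true coupling frequency up to about 20%. Confirm selectivity in your tissue's cell type at the highest intended expression, including against native connexins, and redesign only if unwanted coupling appears there. Whether or not Cx38 is responsible, retest in HeLa any other variants rejected solely for oocyte self-coupling.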